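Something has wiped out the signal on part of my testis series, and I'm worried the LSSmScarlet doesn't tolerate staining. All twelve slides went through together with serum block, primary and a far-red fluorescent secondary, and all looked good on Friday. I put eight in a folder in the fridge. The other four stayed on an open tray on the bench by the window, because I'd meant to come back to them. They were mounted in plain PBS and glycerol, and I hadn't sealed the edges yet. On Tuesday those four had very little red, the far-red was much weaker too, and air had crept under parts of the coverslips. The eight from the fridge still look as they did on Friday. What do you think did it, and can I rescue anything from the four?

Most likely four days of window light bleached both fluorophores, with drying and no antifade making it worse. Your eight fridge slides show that LSSmScarlet tolerates the staining. If still-wet areas are also dim, blame light; if the loss follows the air pockets, blame drying.

Try rescuing one slide first:

- Float the coverslip off in PBS, rehydrate for 30 minutes and remount in antifade. This may reverse some drying loss, but not bleaching.
- If far-red stays weak, reblock and repeat the primary and secondary.
- If red stays weak, use an anti-RFP antibody that recognises mScarlet, since bleached protein usually remains detectable. Choose a different host from your other primary and an Alexa Fluor 568 secondary.

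Use rescued slides for localisation only, and stain spare sections for intensity comparisons. Seal the good eight, keep them cold and dark, and image them soon.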